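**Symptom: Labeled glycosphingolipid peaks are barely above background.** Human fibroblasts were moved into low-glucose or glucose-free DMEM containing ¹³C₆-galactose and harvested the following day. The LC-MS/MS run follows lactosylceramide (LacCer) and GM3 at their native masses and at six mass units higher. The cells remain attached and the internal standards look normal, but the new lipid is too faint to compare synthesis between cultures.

**First, restore the glucose.** Repeat the labeling in regular growth medium with 25 mM glucose and 2.5 mM ¹³C₆-galactose, with no starvation beforehand. Although removing glucose ought to reduce tracer dilution, it reportedly leaves labeling much weaker, even when the removal is only partial. The probable reason is that fibroblasts burn galactose poorly and need glucose for energy and lipid building blocks.

**Second, add the missing transitions.** Cells convert labeled UDP-galactose to UDP-glucose, so both hexoses acquire label. Even in high glucose, expect more than two thirds of labeled LacCer and GM3 at M+12. Monitor singly charged precursors at both +6.02 and +12.04, and add their signals.

**Confirm the fix.** Labeled product should rise across harvests between 7 and 38 hours, with M+12 dominant. Support for the medium effect is thin and qualitative, and its mechanism is untested. To check it, label for 24 hours at 0, 5 and 25 mM glucose with constant tracer. Compare both labeled fraction and labeled amount per milligram of protein, and do not dilute the glucose-restricted extracts in advance.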